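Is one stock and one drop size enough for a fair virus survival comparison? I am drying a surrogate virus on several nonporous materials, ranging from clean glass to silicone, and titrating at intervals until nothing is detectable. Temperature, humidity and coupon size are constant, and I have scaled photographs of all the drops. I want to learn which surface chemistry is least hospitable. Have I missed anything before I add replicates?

Yes, you need to match infectious units per wetted area. Drops bead on silicone and spread on glass, and denser deposits stay detectable longer, so geometry can masquerade as chemistry. Neither shrinking the drops nor merely recording footprints fixes that.

Confine equal doses and volumes to equal areas. Failing that, measure footprints from your photographs, set concentration = target density × footprint / drop volume, and report the differing doses and drying times. Include a tenfold lower density on every material, because the effect's size is uncertain beyond glass and coated glass.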